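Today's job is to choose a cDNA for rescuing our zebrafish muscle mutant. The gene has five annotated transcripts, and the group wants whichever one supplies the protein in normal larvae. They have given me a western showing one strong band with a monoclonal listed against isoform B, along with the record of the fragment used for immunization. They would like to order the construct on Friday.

That band cannot select B until I know what else the antibody sees. Differently named transcripts may encode one protein, and different proteins may share part of B's tail. I will translate all five, group identical products and align them against the complete immunizing fragment. Anything containing all of it should react, and anything containing part remains a candidate. I will express tagged candidates separately and probe for both tag and monoclonal binding. If several distinct proteins react at the larval band's size, we need junction-specific RT-PCR before ordering.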